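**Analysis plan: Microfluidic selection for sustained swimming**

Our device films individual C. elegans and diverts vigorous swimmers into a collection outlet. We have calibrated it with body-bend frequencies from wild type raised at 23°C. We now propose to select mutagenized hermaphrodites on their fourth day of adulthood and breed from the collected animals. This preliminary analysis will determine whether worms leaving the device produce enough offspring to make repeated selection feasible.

A quick count from untreated worms could wrongly condemn the screen as infeasible. Selfing fails as sperm run out, and males alone may give fewer offspring than males combined with early, temporary FUdR exposure.

We will therefore start 25 µM FUdR 48 hours after preparing eggs, switch to seeded, drug-free plates at 72 hours, and add young males after collection at 144 hours. Since the supporting evidence is slight, untreated and unmated groups will run alongside. Feasibility will be judged from viable offspring per collected worm and the share leaving any.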